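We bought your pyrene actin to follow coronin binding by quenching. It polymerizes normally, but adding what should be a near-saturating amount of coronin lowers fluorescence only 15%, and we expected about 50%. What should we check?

First check how much coronin is actually bound in the cuvette. Normal polymerization, with the usual large fluorescence increase, suggests the actin is working, so incomplete occupancy is the likeliest cause.

Titrate coronin into 1 to 2 µM F-actin, going to at least four times your present concentration, and let each reading settle. Then spin those samples at 100,000 g for 30 minutes and run the supernatants and pellets on a gel. Include coronin alone, since aggregates also pellet.

If binding is low and quenching keeps growing, you need more coronin or better binding conditions. Clarify the stock, remeasure its concentration, and allow for depletion: 90% occupancy takes about nine times Kd plus nearly one coronin per site. A Kd from pelleting at much higher actin may not carry over, so trust your gel over that estimate. Match the salt and pH used for your reference Kd. Nucleotide state matters too, as coronin 1B binds ADP filaments much more weakly than ATP or ADP-Pi filaments. Compare freshly polymerized actin, or add about 25 mM phosphate with a control matched for ionic strength. Leave out phalloidin unless the reference used it.

If binding saturates while quenching stays at 15%, that is probably the true amplitude for your construct. Quenching depends on the probe's local environment, so 50% may not carry over from another isoform or buffer. Do compare pelleting with unlabelled actin, because a protein that avoids labelled subunits can cover a lightly labelled filament with little quenching.

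Background can also hide a larger change. Using 365 nm excitation and 407 nm emission, subtract a blank of unlabelled F-actin plus coronin, which captures scattering from bundles. Add matching storage buffer to a separate pyrene sample to correct for dilution and bleaching.

A reproducible 15% change can still give a good binding curve when normalized to its own plateau. If it is too noisy, use cosedimentation for the Kd. If polymerization raises fluorescence much less than about tenfold, send us the lot number and traces so we can look into the actin.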